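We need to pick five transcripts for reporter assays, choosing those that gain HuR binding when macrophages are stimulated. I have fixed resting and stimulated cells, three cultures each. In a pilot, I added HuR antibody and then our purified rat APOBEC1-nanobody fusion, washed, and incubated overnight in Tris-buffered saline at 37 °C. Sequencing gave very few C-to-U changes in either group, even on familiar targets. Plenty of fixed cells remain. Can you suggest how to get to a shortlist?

The usual move is to sequence deeper and rank the differences, but after incubation in saline you would probably be ranking background. The purified fusion manages only about 25% editing overnight at its best, and falls below Sanger detection at 75 mM NaCl or 25 °C.

Reports from other labs are mixed, so check your batch first. Incubate 1.2 µM fusion with 0.1 µM test RNA for 16 hours at 37 °C in 20, 50, 75 and 150 mM NaCl, counting carryover and including a no-enzyme control.

Then repeat the labeling, using the inhibition to keep the enzyme off during targeting. Bind the fusion, titrated around 1 µg/mL, and wash in ice-cold PBS. Rinse twice in cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor, then incubate in that buffer overnight at 37 °C.

Within each condition, keep clusters found in all three cultures and subtract buffer-only clusters. Confirm enrichment of known HuR sites over a no-primary control. Only then rank well-covered transcripts by their gain in edited fraction.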